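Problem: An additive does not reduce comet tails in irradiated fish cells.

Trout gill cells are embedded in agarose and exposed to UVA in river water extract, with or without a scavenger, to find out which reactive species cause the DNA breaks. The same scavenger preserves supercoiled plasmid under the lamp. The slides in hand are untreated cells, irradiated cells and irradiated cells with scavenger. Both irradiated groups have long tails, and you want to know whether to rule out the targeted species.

Possible cause: The scavenger may be preventing some breaks while causing others. Your slides cannot separate these effects, and plasmid gives no warning because it has no membranes, metabolism or nucleases. Carboxy-PTIO, for instance, protects naked DNA from cold plasma but can alone give roughly 60% visually scored comet damage in lymphocytes, with no further rise on exposure. Evidence for that figure is narrow, and the compound looks harmless or protective in some other cells and assays, so test your own reagent in gill cells.

Remedy:

1. Start with the decisive control. Give unexposed cells the scavenger alone and its solvent alone, using your usual concentration, embedding, incubation time and temperature. Add buffer and a positive control.
2. If damage exceeds buffer by more than replicate scatter, dilute the reagent or shorten contact, then confirm that it still protects plasmid. Replace it if no condition is both harmless and effective.
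3. Run scavenger and matched vehicle at zero and several exposure times in at least three independent experiments. Keep scores below the assay's ceiling.
4. Plot raw scores. A high, flat line indicates reagent damage, while a normal start and gentler rise indicate protection. Investigate uptake, depletion or an uninvolved target only if the line tracks the vehicle from zero.
5. If baselines are low and similar, calculate protection as 1 − (S − S₀)/(V − V₀). S and V are exposed scores with scavenger and vehicle, and S₀ and V₀ are the unexposed scores. Never apply this to a high, flat line, which would appear fully protected.
6. Confirm the attribution by direct measurement or with a chemically unrelated scavenger, since most have several targets.

While the control is missing or high, report the species' role in gill cells as undetermined, name reagent damage as a possible or observed confounder, and apply the plasmid result only to naked DNA.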